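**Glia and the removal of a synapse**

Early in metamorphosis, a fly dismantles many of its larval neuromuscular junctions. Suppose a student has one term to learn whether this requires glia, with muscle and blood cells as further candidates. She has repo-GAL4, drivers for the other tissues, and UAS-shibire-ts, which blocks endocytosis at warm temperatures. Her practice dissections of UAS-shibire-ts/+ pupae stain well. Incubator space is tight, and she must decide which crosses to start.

Her first round should contain repo-GAL4 × UAS-shibire-ts and each of those stocks crossed to the background strain. The other tissues can wait, but the driver-only cross cannot. A control that is postponed is easily forgotten once an exciting result appears.

The reason is that a driver is not necessarily inert. Pupae carrying only repo-GAL4 can retain roughly half to two-thirds of their junctions when UAS-only pupae have dismantled nearly all of theirs. Most or all of an apparent glial requirement could thus come from the driver stock. The cause is unresolved and the evidence is narrow, so each laboratory must measure its own baseline. An alternative such as Gliotactin-GAL4 should also be tested alone early on.

All genotypes are raised at 18°C and transferred together to 29°C as white prepupae. After 7 h, muscle 4 of segment A3 is examined. An unbroken Dlg border around the boutons, with no filopodia, indicates postsynaptic arrest. Two or more distinct, connected boutons in the HRP channel indicate presynaptic arrest. The two scores are kept apart because some presynaptic persistence occurs even in UAS-only animals.

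For each score, the effect is the experimental proportion minus the larger control proportion, with a confidence interval that allows for clustering within animals. This measures added arrest and does not give the share of the work done by glia. A driver baseline near zero raises no concern. A high one leaves little room to see an effect, and the remedy is backcrossing or another driver, since a larger sample cannot lift the ceiling.

Finally, she should confirm the result with an independent, low-baseline driver and verify that developmental landmarks appear on schedule. Glial processes are best imaged at 2 to 5 h, before most have withdrawn. Their persistence does not prove that shibire acted, because they can also linger with the driver alone.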